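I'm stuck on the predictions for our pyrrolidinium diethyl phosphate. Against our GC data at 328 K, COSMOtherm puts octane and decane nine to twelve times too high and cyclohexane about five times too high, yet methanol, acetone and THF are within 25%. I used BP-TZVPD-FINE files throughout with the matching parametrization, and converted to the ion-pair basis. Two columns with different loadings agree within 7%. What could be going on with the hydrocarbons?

My best bet is the FINE level itself. In diethyl phosphates it can greatly overestimate alkanes, especially long ones, while handling alcohols, ketones and ethers well. The interaction model probably limits accuracy more than the quantum chemistry does. Your polar results argue against a general flow or conversion error.

I'd work through it in this order:

1. Rerun with BP-SVP-AM1 and BP-TZVP, each with its own solute files, ion files and parametrization. BP-SVP-AM1 tends to come closest for hydrocarbons, though low, with BP-TZVP lower still. This may not hold everywhere, so check against your data and similar dialkyl phosphates in ILThermo. For each solute family, choose the level with the smallest root mean square of ln(predicted/measured).
2. Check the ion conformers. Folded chains hide nonpolar surface, so rerun with extended ones. This could narrow the gap, though probably not tenfold.
3. Check how different your loadings were. Interfacial adsorption makes GC alkane values too low, but 7% agreement largely excludes it if they differed by half or more. If they were close, add a heavier loading and extrapolate retention volume per gram of liquid against inverse loading to zero.
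4. Check the hydrocarbon vapor pressures in your spreadsheet, and that their peaks are well separated from the dead time marker.

If those checks support the measurements, report them along with each level's deviation. Even the best may be off twofold, so for further predictions, fit measured against calculated ln gamma for the saturated hydrocarbons alone, adding heptane and nonane as tests. Uncorrected FINE selectivities involving alkanes will be much too optimistic.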